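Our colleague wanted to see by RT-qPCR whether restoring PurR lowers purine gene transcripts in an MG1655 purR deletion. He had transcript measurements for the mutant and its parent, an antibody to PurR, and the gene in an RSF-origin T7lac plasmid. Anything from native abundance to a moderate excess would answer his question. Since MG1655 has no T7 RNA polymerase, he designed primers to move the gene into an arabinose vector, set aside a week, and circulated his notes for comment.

The cloning is premature. He has assumed that his plasmid will be silent, or leak at a fixed rate, in this host. Yet such a plasmid can respond to IPTG without T7 polymerase and can exceed the native level of a scarce regulator. Measuring transcripts instead of a reporter does not change how the protein is supplied.

I recommend transforming the mutant with the existing plasmid today. He should grow it at 0, 3, 5, 10 and 15 µM IPTG, with 100 and 1000 µM to probe the upper range, and collect everything at OD600 0.6. An anti-PurR blot, normalized to total protein and including the parent, will show the lowest dose that supplies enough. He can then extract RNA at that dose alongside an identically treated empty-vector culture. Omitting IPTG does not provide a PurR-free control.

This behavior is not established across proteins and strains, so he should keep the primer designs. He will need them if the band is missing or ignores IPTG.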